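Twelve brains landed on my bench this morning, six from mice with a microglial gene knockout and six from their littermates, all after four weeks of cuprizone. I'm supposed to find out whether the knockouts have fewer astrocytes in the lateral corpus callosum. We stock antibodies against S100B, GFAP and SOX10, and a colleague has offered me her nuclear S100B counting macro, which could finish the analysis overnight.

The macro is appealing, but first I need to know which cells it could ever see. That far from the midline, S100B may leave a third or so of astrocytes dark. A knockout that merely reduced S100B expression would look as though it had lost cells. I can't multiply my way out, either, because that estimate is thinly supported and may not apply to mutants.

So GFAP is my provisional choice. I'll put all three antibodies plus DAPI on sections from both genotypes, at a matched lateral position. After dropping SOX10-positive cells, I'll tally GFAP-only (G), S100B-only (S) and double-positive (B) cells. Then I'll compare (G+B)/(G+S+B) for GFAP with (S+B)/(G+S+B) for S100B, looking for high, similar coverage in both genotypes. Neither accounts for double negatives.

Using GFAP means rewriting the macro to examine a shell around each 3D nucleus and reject fibers that only pass by. If blinded hand counts disagree in either genotype, I'll count manually. I'll write "fewer astrocytes overall" only if an independent marker agrees, because GFAP also tracks reactivity.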